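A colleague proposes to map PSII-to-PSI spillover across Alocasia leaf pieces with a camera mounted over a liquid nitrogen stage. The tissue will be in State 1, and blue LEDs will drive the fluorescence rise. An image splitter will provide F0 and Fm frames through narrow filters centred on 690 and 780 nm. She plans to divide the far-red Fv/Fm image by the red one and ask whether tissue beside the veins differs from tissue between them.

In State 1 Alocasia at 77 K, Fv/Fm is least near 750 nm and higher again at 780 nm. The proposed filter will therefore show more apparent spillover than one near the minimum. A plain ratio image also counts direct PSII emission as transfer, so a pattern in that emission could pass for a pattern in spillover.

Before settling on filters, she should measure Fv/Fm in both tissue regions at 690 nm and every 10 nm from 730 to 780 nm, using a spectrometer or a filter series. A filter at the minimum is the first one worth trying. If 780 nm gives a higher value, she should show both maps.

Each pixel's ratio A should then become (A − γ)/(1 − γ), with γ standing for PSII's direct fraction of Fm. Maps should cover γ from 0 to 0.20, a working interval for 760 nm that other filters may exceed. A uniform γ only rescales the picture, so she must also assign different values to the two regions.

I recommend proceeding after the scan, and reporting a vein pattern only if it outlasts those separate corrections.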